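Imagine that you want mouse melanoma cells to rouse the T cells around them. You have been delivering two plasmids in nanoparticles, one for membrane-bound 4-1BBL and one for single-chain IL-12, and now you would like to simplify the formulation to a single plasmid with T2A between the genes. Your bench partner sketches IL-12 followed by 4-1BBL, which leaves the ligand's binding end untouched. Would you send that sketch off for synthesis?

Turn it around first. 4-1BBL is a type II membrane protein, and behind IL-12 it can all but disappear from the surface while your ELISA looks healthy. That costs far more than twenty extra residues on its end.

So write full-length 4-1BBL, with no added leader or stop, then T2A, then IL-12, keeping the p40 signal peptide and omitting that of p35. The evidence comes from just one cell line, so after two days check both surface staining and secretion against your separate plasmids, using equal total DNA.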